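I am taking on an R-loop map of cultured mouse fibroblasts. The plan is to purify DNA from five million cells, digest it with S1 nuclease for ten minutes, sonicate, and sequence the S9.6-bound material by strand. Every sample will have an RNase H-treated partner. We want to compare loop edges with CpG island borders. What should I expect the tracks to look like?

Antibody binding to something other than hybrids is the familiar objection, but the RNase H partners should expose that. What those controls cannot tell me is whether an end made during preparation is an end that existed beforehand. Whenever digestion defines an outline, the outline is only as good as the enzyme's discrimination between what it should remove and what it should leave. A signal can be authentic and still have the wrong coordinates.

I need the displaced strand removed and the hybrid left. In Arabidopsis DNA, S1 gives weaker enrichment and less faithful strand-specific maps, and even a ten-minute digest misplaces a synthetic junction. Attack on the hybrid is plausible but unproven. For mouse DNA, then, I suspect that I would see weakened peaks with shifted edges, by an amount I cannot predict. I might miss a real alignment with island borders or report a false offset.

I will replace S1 with mung bean nuclease, which takes off the displaced strand and cuts at the junction while leaving hybrids largely whole. I will start at 5 U per 100 µl overnight at 37 °C and titrate for my DNA load. Its peaks should share loci and strands with a parallel restriction library and usually be narrower. To check position, I will digest 10 ng of a synthetic half R-loop with 20 U for ten minutes at 37 °C, then capture and sequence it. Read starts should stack at the known junction.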